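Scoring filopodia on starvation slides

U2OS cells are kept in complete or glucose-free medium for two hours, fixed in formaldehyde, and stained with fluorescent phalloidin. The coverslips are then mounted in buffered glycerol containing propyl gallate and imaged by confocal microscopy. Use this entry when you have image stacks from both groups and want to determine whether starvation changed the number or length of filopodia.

The standard approach is to compare counts directly and treat the antifade as inert, which can fail when it touches living cells. Propyl gallate adds filopodia during starvation, probably by turning superoxide into extracellular H₂O₂, and detecting that effect calls for catalase controls. Here the cells meet it only after fixation and cannot grow anything, so score the slides normally.

1. Confirm that both groups share the same mountant and imaging settings, because brightness affects detection of thin structures.
2. Code the files so that expectations cannot influence scoring.
3. Apply one definition of a filopodium to free cell edges, since contacts between cells hide protrusions.
4. Record number and length separately, because they can vary independently.
5. Subtract the fed mean from the starved mean within each independent experiment, and summarize those differences. Cells on one coverslip do not count as separate replicates.

Report the difference as the effect of the starvation treatment. The mountant requires no correction or extra enzyme control.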